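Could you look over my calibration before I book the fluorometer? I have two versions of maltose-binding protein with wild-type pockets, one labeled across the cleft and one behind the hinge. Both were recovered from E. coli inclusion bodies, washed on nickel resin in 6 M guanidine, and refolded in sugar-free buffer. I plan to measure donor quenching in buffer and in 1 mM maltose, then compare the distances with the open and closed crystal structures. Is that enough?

Yes, go ahead. Buffer can be a misleading reference when wild-type protein is purified folded from mammalian cells, because it may arrive closed around a host ligand that survives washing. That situation calls for the weakened W340A pocket and 10 mM maltose. Your protein was washed while unfolded, so it had no pocket in which to carry anything along.

Keep your constructs. With a Kd near 2 µM, 1 mM maltose is saturating. Assign buffer to open and maltose to closed, confirming as usual that the two pairs shift oppositely by roughly the predicted amounts.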